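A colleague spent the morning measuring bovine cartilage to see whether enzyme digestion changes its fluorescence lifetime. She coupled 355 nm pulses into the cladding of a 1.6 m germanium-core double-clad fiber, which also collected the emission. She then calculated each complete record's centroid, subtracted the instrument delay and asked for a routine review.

The germanium-core fiber carries ultraviolet light, so her records include its fluorescence, which overlaps cartilage emission spectrally. That background comes mainly from the launch end, about 16 ns ahead of the cartilage pulse. A 10% share would shorten her lifetimes by roughly 1.6 ns.

She should recalculate each baseline-subtracted centroid from the valley between the pulses through five to seven lifetimes, calibrating the delay with a known dye gated likewise. Evidence for this separation is limited, so she should confirm that saline reads flat within that window.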